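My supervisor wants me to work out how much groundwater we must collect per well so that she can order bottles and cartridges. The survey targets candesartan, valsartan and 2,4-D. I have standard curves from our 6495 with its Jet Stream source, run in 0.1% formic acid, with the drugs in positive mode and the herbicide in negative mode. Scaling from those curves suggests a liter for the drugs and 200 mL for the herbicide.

That liter assumes formic acid is the right additive. Substituting 1 mM ammonium fluoride can lift most protonated sartans roughly tenfold here, so budgeting for a mere doubling could still oversize our order. I can't extend that factor to 2,4-D, which should change by just 20–40%.

Support for these estimates is narrow, so I'll first measure quantification limits with both additives, requiring a signal-to-noise ratio of 10 on the weaker transition. Each volume then scales by the new limit divided by the old. If the drugs need only about 100 mL, the herbicide will set our bottle size.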